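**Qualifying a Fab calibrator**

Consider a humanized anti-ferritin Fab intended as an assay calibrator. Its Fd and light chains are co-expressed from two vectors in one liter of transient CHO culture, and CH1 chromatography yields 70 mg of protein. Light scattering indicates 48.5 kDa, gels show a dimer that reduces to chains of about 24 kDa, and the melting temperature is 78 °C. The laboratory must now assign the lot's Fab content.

These findings establish only a stable, disulfide-linked dimer containing CH1. Two Fd chains can meet that description, because some humanized sequences bypass BiP quality control and are secreted together despite the presence of light chain. Assigning all 70 mg as Fab could thus substantially overstate the active material.

The assignment should rest on LC-MS of the intact, unreduced protein. Predict the Fd–light, Fd–Fd and light–light masses, including modifications and a loss of 2 Da for every disulfide, and inspect the spectrum for each. A parallel Fd-only culture, purified the same way, provides reference dimer if the sequence is susceptible.

When the lot contains just Fab and Fd dimer, separate the reduced chains and obtain their calibrated molar ratio, R = Fd/light. Dimer accounts for (R−1)/(R+1) of the molecules. A ratio of 1.5 would imply 20% dimer, leaving about 56 mg of Fab.

Such a lot is best remade with extra light-chain vector, initially a fivefold excess, and requalified by intact mass and ferritin binding. Without pairing data, its Fab content should remain unassigned.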